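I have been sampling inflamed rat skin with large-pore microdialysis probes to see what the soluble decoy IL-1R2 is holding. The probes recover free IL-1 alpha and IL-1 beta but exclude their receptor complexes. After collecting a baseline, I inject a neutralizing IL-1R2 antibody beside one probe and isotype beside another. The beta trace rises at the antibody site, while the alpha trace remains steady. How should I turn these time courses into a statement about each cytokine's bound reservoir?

Your probe sees a reservoir only when the antibody empties some of it. Before clearance and probe recovery, the rise is about the reservoir times the share released. That share may differ between cytokines even where their binding sites overlap. This behavior has been little studied in tissue, so begin with a bench test of your antibody.

Immobilize rat IL-1R2, block the surface, and preload each cytokine separately for two hours. Start at 2 ng/ml and adjust until binding gives a clear, unsaturated signal. With cytokine held constant, expose these complexes for about six hours to buffer, isotype, or antibody across the concentrations expected near the probe. Wash and detect the remaining cytokine. Subtract background and calculate the share released as 1 − (antibody signal / isotype signal).

If beta is displaced, its rising trace supports sequestration without establishing the amount. If alpha is displaced too, its steady trace could reflect little bound cytokine or quick removal. If alpha resists, that trace cannot answer your question, and you should assay its complexes in skin or deplete the receptor.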